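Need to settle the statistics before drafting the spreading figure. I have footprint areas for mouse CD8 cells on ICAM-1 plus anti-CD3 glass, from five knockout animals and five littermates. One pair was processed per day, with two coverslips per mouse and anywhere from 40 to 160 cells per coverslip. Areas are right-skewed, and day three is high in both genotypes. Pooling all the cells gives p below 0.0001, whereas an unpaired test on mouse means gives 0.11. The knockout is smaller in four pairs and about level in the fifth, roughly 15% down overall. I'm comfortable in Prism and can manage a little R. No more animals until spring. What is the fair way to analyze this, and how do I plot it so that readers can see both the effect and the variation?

Use a paired t test on log-transformed areas, with five pairs as your n. Pooling cells inflates significance, while the unpaired test ignores your matching by day.

1. Log each cell's area, average per coverslip, then average the two coverslips per mouse.
2. Run a two-tailed paired test in Prism. Keep day three, since pairing absorbs the shared shift.
3. Back-transform the mean difference and its 95% confidence interval to report percentage change, even if p exceeds 0.05.
4. Draw a SuperPlot on a log axis, with faint cells colored by day, large symbols for mouse geometric means, and lines joining littermates. Alongside, show the five knockout/control ratios with their geometric mean and interval.

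A mixed model in R should give much the same answer, so Prism is enough.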